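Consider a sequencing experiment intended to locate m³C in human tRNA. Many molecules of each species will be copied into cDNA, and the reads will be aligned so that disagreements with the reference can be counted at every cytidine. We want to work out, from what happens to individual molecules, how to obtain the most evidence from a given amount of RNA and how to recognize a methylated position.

A polymerase reaching m³C either stops, continues with the correct base, or continues with a wrong one. If N molecules reach it, a fraction s stop, and a fraction p of the rest are miscopied, the number of informative copies is N(1 − s)p.

Picking HIV-1 reverse transcriptase for its infidelity guesses at p and ignores s. In one synthetic m³C context, under each enzyme's respective conditions, ProtoScript II has the smaller s and a comparable or slightly larger p, so its yield is higher. It also detects nearly all established human tRNA sites.

The observed rate, u = non-C calls / coverage, includes background b as well as the methylation signal. Suppose AlkB removes a fraction e of that signal, and assume it leaves background unchanged. The treated rate is then v = b + (1 − e)(u − b), so

1 − v/u = e(u − b)/u.

This sensitivity is zero for pure background and approaches e at a strong site.

We therefore copy AlkB-treated and untreated RNA with ProtoScript II for an hour at 42 °C, using its supplied buffer, 1 mM dNTPs, 10 mM DTT and RNase inhibitor. As a starting rule, we call reproducible sites with at least 20 reads, u ≥ 0.2 and sensitivity ≥ 0.5.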